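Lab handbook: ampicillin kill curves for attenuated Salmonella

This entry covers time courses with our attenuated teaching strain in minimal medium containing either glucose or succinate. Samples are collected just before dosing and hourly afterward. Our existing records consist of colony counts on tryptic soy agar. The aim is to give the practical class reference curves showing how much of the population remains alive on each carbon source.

1. Base the curves on most probable number (MPN) counts in liquid. Rich agar can miss most wall-damaged survivors from fast cultures yet few from slow ones, exaggerating the gap between curves.
2. Wash each sample and restore its volume with the same minimal medium, minus ampicillin. This ends exposure without a nutrient shift.
3. Run at least three tenfold series in that medium, because the estimate depends on replicate wells diluted until growth fails. Three give roughly fivefold uncertainty each way, so add wells and independent cultures for close comparisons.
4. Incubate at the growth temperature, guarding against evaporation, until no further wells cloud. A single cell needs its lag plus about 28 doublings.
5. Read an MPN table and divide by the time-zero MPN, so that both counts share one method.
6. Plate in parallel for each carbon source, since agreement in one does not validate the other. Keep plates wherever the counts match.
7. Label old records as colony-forming recovery, and do not rescale them. Losses can reach tens of fold in E. coli, but our strain's must be measured.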